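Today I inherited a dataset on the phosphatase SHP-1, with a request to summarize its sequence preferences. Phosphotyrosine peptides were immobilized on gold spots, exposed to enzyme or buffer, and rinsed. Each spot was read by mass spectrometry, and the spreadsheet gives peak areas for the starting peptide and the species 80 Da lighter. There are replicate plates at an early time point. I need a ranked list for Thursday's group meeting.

My first question is whether anything besides phosphate removal could produce this readout. If these arrays had been stained with an anti-phosphotyrosine antibody, I would worry about enzyme lingering on a spot and keeping the antibody off. Binding would then look like turnover, and I would need an inactive mutant, a check for retained protein and confirmation in solution.

Here, though, I have a peak for the product itself. The 80 Da shift is what dephosphorylation gives, and protein resting on an intact phosphopeptide does not create it. I have no reason to request masking controls.

I will do the ordinary analysis. For each spot, I will estimate conversion as product area / (product area + starting peptide area), correct for the matching buffer value, and average the replicates. Then I will rank the peptides and see which residues are enriched among the best, relative to the whole library. Thursday's summary will describe dephosphorylation preferences among the peptides offered under these conditions.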